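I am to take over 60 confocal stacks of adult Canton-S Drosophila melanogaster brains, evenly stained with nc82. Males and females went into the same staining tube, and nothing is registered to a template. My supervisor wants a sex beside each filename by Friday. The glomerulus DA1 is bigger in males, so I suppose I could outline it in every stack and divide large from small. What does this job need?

Before I outline anything, I should think about where the sexes differ most clearly. DA1 is dimorphic, but the protocerebral ring, arch and lateral junction carry a stronger statistical signal of male enlargement. They aren't traditional compartments, so a tour of the standard atlas would take me past them too.

I'll open reference brains of known sex at matching depths and learn the ring around the mushroom body peduncle, the arch above the central complex, and the junction where they meet laterally. Then I'll add the pars intercerebralis at the dorsal midline. All four are visibly larger in males, and informed observers sex raw stacks like mine with essentially 100% accuracy. Nobody has measured the gain over glomeruli alone, so I won't quote one.

Since I'm new to this, I'll sort about 20 fresh flies of each sex by external anatomy, prepare their brains identically, and score stacks coded by a colleague. If I get all or nearly all right, I'll call the 60 from those four regions, with DA1 as support.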